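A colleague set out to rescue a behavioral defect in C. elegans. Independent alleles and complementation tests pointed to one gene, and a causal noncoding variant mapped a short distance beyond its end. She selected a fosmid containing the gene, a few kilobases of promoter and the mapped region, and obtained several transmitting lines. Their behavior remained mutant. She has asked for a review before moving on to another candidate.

Genetic mapping detects only sequence that varies between strains, so it cannot define how much DNA a gene needs. Her fosmid may lack invariant elements far away in either direction. Its failure is weak evidence against a gene supported by independent alleles.

She should repeat the experiment with overlapping fosmids, which can recombine in arrays, providing around 25–40 kb of flank at both ends. The upstream side matters despite the variant's position, and any neighbor containing the interval should be included whole. Each clone goes in at about 10 ng/µL with a fluorescent marker. Individual fosmids, a compact construct and marker alone provide the comparisons, with at least three lines per mixture and three assays per line.

Rescue unique to the combination should be followed by trimming each end and testing a copy with the candidate disrupted. Continued failure calls for wider coverage or complex genomic carrier DNA.

The suggested lengths derive from one locus, where neither flank was separately shown to be necessary. Success could reflect either distant enhancers or protection from silencing.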